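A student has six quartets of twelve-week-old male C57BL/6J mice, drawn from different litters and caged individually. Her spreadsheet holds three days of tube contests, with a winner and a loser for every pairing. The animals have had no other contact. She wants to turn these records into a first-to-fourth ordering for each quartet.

Each record arises because one mouse must retreat, whether or not the pair has a relationship. If one wins independent contests with probability p, consecutive winners match with probability p² + (1−p)². That equals one half for an even pair and approaches one for a settled pair. Both cases yield a ranking, so she needs evidence of repetition.

Tube contact alone is unlikely to settle strangers within a week, probably because it offers little territorial interaction. She should therefore supply that first. Each of n mice hosts every other in his home cage, giving n(n−1) encounters of 30 to 60 minutes under dim red light.

Since rank is relative, she should score A/(A+B), where A and B are the opponents' times spent in defensive behavior. Higher values predict lower rank, whereas attacks and closely matched weights are poor guides.

At least seven days of tube testing follow, with two oppositely ordered round robins daily. She should require repetition above chance and four round robins with identical ranks. Laboratories disagree about this effect, so her own repeat rates must confirm it.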